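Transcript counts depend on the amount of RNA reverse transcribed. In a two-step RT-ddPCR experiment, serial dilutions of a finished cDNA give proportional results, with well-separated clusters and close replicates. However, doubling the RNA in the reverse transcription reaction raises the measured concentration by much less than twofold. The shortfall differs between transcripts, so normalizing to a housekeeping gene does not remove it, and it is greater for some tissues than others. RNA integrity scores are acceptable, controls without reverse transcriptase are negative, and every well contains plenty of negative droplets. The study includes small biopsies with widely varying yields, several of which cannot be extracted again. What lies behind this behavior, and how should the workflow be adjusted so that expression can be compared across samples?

The reverse transcription is nonlinear. Proportional cDNA dilutions clear the droplet PCR, but it only counts cDNA, and conversion efficiency varies with transcript structure, abundance and RNA load. The tissue dependence favors co-purified inhibitors, although limiting enzyme or primer may contribute.

1. Using replaceable RNA from each tissue type, reverse transcribe a twofold series, perhaps 5 to 320 ng per 20 µL. Find the range where copies per nanogram stay constant for every target and reference.
2. Repeat a high input after cleanup. Improvement indicates inhibitors, while an unchanged plateau suggests limited capacity, calling for less RNA or a more robust enzyme.
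3. Choose one input within the shared linear range that the poorer biopsies can supply, measured fluorometrically. Keep volume, priming and enzyme lot constant.
4. Add equal synthetic RNA spike to every reaction to flag inhibition, but do not use it as a universal correction.
5. Duplicate the reverse transcription where possible, and normalize to two or three validated references.

For irreplaceable biopsies, dilute rather than risk cleanup losses, and merge extra wells for rare transcripts. Samples below the standard input remain usable within the validated range. If no shared range exists, test one-step RT-ddPCR. Existing cDNA made outside the range cannot be rescued by dilution, so compare it only within matched tissue and input.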